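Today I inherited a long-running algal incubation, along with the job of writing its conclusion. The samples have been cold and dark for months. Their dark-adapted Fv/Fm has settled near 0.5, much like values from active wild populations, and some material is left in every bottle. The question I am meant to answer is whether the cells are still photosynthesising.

That ratio can outlast measurable electron transport, since it reflects only the potential of whatever photosystem II still fluoresces. I therefore need rapid light curves. After dark adaptation, I will step each sample up to saturating light, 20 seconds per level, calculating relative transport as 0.5 × irradiance × (Fm′ − F)/Fm′. Only a measurable response earns the word "active". No response, with a blank and active algae confirming the instrument works, means undetectable transport, though not necessarily death. Without curves, my conclusion stops at "variable fluorescence persists".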